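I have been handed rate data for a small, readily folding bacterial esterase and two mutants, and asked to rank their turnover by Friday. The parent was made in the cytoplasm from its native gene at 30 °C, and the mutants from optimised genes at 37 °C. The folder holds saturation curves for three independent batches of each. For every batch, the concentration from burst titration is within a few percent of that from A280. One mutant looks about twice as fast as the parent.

Each of these turnover numbers comes from dividing a fitted Vmax by an enzyme concentration, so I need that concentration to represent working enzyme. It can fail to do so with awkward folders, such as disulphide-rich proteases sent to the periplasm. There, a different gene version or growth temperature can move apparent kcat severalfold, presumably because damaged molecules survive even inhibitor purification and get counted. In that situation I would want everything remade from one coding background at one temperature.

Do I need that here? The genes and temperatures do differ. But this esterase folds easily, and the titrations account for essentially all the protein in every batch. There is no hidden inactive pool that could produce a twofold gap, so I will use the data I have.

I will fit each curve to the Michaelis–Menten equation, calculate kcat = Vmax/[active sites], and average across batches. Then I will rank the three enzymes, listing Km, kcat/Km and active fraction alongside. If the twofold lead stands clear of batch scatter, I will attribute it to the mutation.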